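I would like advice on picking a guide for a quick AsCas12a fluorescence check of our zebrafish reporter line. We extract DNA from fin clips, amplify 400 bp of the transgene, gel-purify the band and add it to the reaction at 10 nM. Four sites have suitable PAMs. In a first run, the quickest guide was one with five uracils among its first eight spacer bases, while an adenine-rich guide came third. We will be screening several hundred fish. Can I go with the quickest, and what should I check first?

Cas12a has to search through whatever DNA is in the tube, and it loses time at unrelated sites that carry both a PAM and a match to its seed, the first eight spacer bases. When such DNA is abundant, guides can be slowed by severalfold different amounts even if those sites are equally common. Purine-rich, low-GC seeds then tend to do best and uracil-rich seeds worst.

Your reactions, however, receive a gel-purified amplicon. The fish genome has been left behind, and nearly all the sample DNA is target. There is no reason to penalize the uracil-rich guide or to run a background DNA challenge. Choose by ordinary performance on the purified product.

1. Confirm that each spacer matches the transgene in your line and that its site lies fully within the amplicon, PAM included.
2. Prepare all four guides with the same enzyme, guide and reporter concentrations, and give them the same time to assemble.
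3. Run each in triplicate on 10 nM purified product at your screening temperature. Include no-target reactions, and start reading promptly so that you capture the early rise.
4. Subtract the no-target signal and find the time at which each curve reaches half of its plateau.
5. Take the guide with the shortest half-time, provided that its signal is strong and its blank stays low. If two are indistinguishable, take the one with the cleaner blank.
6. Carry known carriers, known non-carriers and a water PCR control through the whole procedure, cutting the gel at the expected position where there is no band. Choose a read time that clearly separates positives from negatives, and include these controls with each batch.

If your quickest guide holds its lead in the replicates and the controls are clean, use it for the screen.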